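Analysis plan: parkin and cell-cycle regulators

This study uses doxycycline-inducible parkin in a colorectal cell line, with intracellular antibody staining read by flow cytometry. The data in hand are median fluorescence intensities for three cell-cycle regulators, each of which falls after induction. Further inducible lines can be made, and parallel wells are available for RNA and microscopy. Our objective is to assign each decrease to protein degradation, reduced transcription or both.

A target's fluorescence falls whether less protein is made or more is destroyed, and mutating parkin's catalytic cysteine can reverse both effects. Recovery with C431S or C431A could therefore assign an entirely transcriptional effect to degradation. We will separate the activities by location.

1. We will fuse a nuclear export signal (NES) to the N terminus of intact parkin and compare it with wild type (WT) and empty vector (EV).

2. Imaging and fractionation will establish nuclear/(nuclear + cytoplasmic) parkin signal. We require clear depletion but expect some nuclear signal to remain.

3. Because weak expression could mimic lost function, we will adjust WT induction to match the fusion's abundance. Any target that still falls will help show that the fusion is active.

4. Using background-corrected medians, we will calculate R = (EV − NES)/(EV − WT). Values near zero will support repression. Intermediate values will indicate mixed mechanisms or incomplete export. Values near or above one will indicate that a cytoplasmic mechanism suffices. We will not report R as the fraction due to degradation, since export may strengthen cytoplasmic activity.

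5. We will measure each transcript in every line by RT-qPCR and accept the separation only if the fusion loses the repression seen with WT. A target whose mRNA falls only with WT, but whose protein falls with both, will be classed as probably under dual control.

6. Transcriptional assignments will be checked by promoter occupancy and reporters with and without the binding site. Degradation assignments will require co-immunoprecipitation followed by ubiquitination or half-life measurements.

The approach fails if degradation occurs in the nucleus, and the tag may alter ligase activity. Its support is narrow and comes from stable expression in another cell type, so steps 5 and 6 will also serve to validate it in our inducible system.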